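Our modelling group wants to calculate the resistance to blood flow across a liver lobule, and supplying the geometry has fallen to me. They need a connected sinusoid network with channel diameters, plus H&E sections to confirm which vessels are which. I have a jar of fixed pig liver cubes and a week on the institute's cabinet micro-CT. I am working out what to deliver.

Resistance in a tube depends on the inverse fourth power of radius, so both visibility and shrinkage matter. Thresholding a noisy routine scan would give the modellers false connections.

My first move is an unstained paraffin pilot with a slender core, long acquisition, drift correction and phase retrieval. That can reach cellular detail, but not every lab manages it in liver. I'll verify the channels against sections cut from the core.

Should they be untraceable, I'll fill them with air by freeze-drying. The fixed cubes go through acetic acid, phosphate-buffered saline, ultrapure water and ethanol, then get snap-frozen, lyophilised and scanned dry, without stain. H&E and immunostaining remain possible after rehydration and paraffin embedding.

The network's layout should mostly survive, but cubes may end up near 30% of their starting volume. If radii fall to two-thirds, resistance per unit length rises about fivefold. I'll measure each cube before and after, check for cracks that mimic vessels, and compare adjacent conventional sections. Absolute dimensions are unvalidated, so any rescaled diameters will be labelled provisional.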